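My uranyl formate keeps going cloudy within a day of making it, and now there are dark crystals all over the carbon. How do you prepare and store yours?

Make a small batch and freeze it in single-use aliquots, because uranyl formate often precipitates within a day or two, faster with light or excess base.

Add 37.5 mg to 5 mL of freshly boiled ultrapure water, off the heat, and stir under foil for five minutes. Add 5 M NaOH a microliter or two at a time until the yellow just deepens, stir another five minutes, and filter at 0.22 µm. Snap-freeze and store dark at −80 °C. Spin each thawed aliquot for five minutes and pipette from the top. Cloudy batches go in uranium waste.

If crystals persist, stain a bare grid. A clean result implicates your buffer, usually phosphate, so wash twice with water before staining. A dirty one suggests too much NaOH or old powder.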